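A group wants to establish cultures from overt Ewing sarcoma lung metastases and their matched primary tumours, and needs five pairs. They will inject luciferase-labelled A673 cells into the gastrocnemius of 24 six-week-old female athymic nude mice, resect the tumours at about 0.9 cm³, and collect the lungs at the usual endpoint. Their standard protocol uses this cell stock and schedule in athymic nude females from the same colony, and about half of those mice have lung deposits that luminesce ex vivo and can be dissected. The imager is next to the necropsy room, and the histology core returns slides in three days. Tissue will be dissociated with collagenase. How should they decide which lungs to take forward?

The group needs five pairs from 24 mice, and the same cells, schedule and colony normally give dissectable lung deposits in about half. That suggests around twelve candidates, leaving room for some surgical losses and failed cultures. The tissue must be alive when it reaches the collagenase, so slides returned three days later cannot guide selection.

The imager detects light from cells that contain luciferase and have ATP, oxygen and luciferin. It therefore reports living labelled cells, whether or not they form an overt metastasis. Scattered cells in lung vessels could glow, as could tumour in attached mediastinal tissue, but neither would pass as a discrete nodule within a lobe. Conversely, an inflammatory focus could look like a nodule but should give no appreciable light. Requiring the signal and the lesion to coincide deals with both errors.

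Blood absorbs some of the light, and necrotic centres emit little. However, mouse lobes are thin, and a deposit with enough living tumour to culture should still show. Loss of the reporter seems a minor concern because this stock already produces luminous deposits under this protocol. Signal also fades after excision as substrate runs down, but the imager is next door, so their usual timing should be adequate.

Collagenase will release mouse stromal cells along with tumour, although that affects the early cultures more than the choice of lungs, and trimming closely should limit it. The more consequential matter is that the primaries come out before anyone knows which mice will provide metastases.

I would image the lungs promptly at necropsy with their usual luciferin procedure and take forward every lung with a focal signal matching a visible, dissectable deposit, dissociating those deposits that day without waiting for histology. The one precaution is to culture or viably freeze every primary at resection, labelled by mouse. I am confident in this selection rule, and think five pairs are likely, with culture establishment the main remaining uncertainty.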